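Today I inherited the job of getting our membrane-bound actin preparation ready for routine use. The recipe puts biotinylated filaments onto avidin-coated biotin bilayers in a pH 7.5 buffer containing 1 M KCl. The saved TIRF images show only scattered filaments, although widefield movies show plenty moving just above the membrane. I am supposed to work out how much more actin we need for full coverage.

Avidin paired with molar salt is what catches my eye. That much KCl screens the attraction that brings negative filaments onto positive avidin, so their biotins seldom reach a pocket. Extra actin would mostly hover too.

I will keep the dose and load at 50 mM KCl, where I expect coverage within minutes. Since that could include purely electrostatic sticking, I will run unbiotinylated filaments alongside. Should many of those survive rinsing, or should we really need molar salt, I will replace avidin with neutravidin.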